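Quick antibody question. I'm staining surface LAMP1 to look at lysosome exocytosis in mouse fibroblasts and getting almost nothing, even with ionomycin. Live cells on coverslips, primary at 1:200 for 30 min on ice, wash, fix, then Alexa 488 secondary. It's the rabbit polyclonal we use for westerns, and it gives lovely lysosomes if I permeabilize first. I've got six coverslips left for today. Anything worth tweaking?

Your antibody probably recognizes LAMP1's cytoplasmic tail, as many rabbit polyclonals do, and that stays inside after exocytosis. Check the immunogen before using more coverslips.

- If it's C-terminal, borrow or order rat anti-mouse LAMP1 clone 1D4B, which binds the luminal domain. Try 5 µg/mL for 30 minutes on ice, with an anti-rat secondary.
- If it's luminal, try 1:50 and check your stimulation: 5 to 10 µM fresh ionomycin for 5 to 10 minutes at 37°C, serum-free with 1.8 mM calcium.

With a luminal antibody, run two stimulated coverslips, two vehicle, one calcium-free with ionomycin, and one permeabilized. Add PI before fixing to exclude leaky cells.

Otherwise, save the coverslips, or measure beta-hexosaminidase release today if you have the substrate.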